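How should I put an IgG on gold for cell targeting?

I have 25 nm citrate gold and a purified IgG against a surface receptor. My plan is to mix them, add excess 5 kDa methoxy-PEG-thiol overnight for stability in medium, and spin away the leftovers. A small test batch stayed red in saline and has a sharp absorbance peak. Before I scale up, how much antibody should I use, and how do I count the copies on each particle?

Give the IgG a sulfur-terminated PEG linker before it meets the gold. Merely adsorbed antibody can become undetectable after your overnight treatment and washes, probably because excess thiol displaces it. PEG alone would keep your batch red.

1. React 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Mix about 10 IgGs per particle with bare gold for two hours at 4 °C, using fewer if it aggregates.
3. Backfill with your PEG-thiol overnight at 4 °C, then wash by centrifugation. Expect to keep roughly half the antibody.
4. Find the particle molarity by dividing absorbance at 450 nm (1 cm path) by 1.1 × 10⁹.
5. Strip with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by fluorescently stained SDS-PAGE against unmodified and PEGylated standards.
6. Calculate copies per particle as (protein mass / molar mass) / moles of particles.

Labs differ on how much adsorbed antibody survives, so check by processing unmodified IgG alongside.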